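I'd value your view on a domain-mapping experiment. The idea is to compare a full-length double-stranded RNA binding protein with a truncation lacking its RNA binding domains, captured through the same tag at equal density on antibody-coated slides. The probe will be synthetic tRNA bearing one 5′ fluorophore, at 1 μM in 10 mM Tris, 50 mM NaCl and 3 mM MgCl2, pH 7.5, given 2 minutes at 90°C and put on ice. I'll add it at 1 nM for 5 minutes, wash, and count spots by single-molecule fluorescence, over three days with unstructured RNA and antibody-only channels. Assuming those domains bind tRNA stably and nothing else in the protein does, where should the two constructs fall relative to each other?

Let's picture what survives the wash: a spot appears wherever a labelled tRNA is held stably. With equal protein density and the same tag, the binding domains are what distinguish our two surfaces.

Could heating and snap cooling give us RNA clumps? At 1 μM in modest salt, quick cooling favours folding within each strand, and we then dilute a thousandfold. A few dimers are possible, but they would have to dominate the bound population to mislead us, and would show up as brighter spots bleaching in multiple steps.

We also heat with magnesium, which promotes backbone cleavage and could separate the dye from the body of the tRNA. To lose the comparison, we'd have to destroy most of the probe. Two minutes is brief, and Tris becomes more acidic when hot, slowing cleavage, so most molecules should survive. Adding magnesium after heating would avoid even that loss.

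So we expect the full-length protein to give many more tRNA spots, with the truncation at or near the antibody-only background. That would show the domains are needed for stable binding, while the unstructured RNA channel tells us whether binding favours structured RNA.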